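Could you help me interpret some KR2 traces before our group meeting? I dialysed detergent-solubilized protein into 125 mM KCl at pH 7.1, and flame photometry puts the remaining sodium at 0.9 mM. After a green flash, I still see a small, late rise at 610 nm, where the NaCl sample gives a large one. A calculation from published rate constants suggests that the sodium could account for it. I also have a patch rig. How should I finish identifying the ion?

Traces like yours arise when cycling KR2 accumulates its red-shifted O intermediate. At neutral pH, about 1 mM sodium yields barely any, but abundant potassium is weakly pumped and adds a small signal. Potassium is thus your likeliest source, despite the calculation.

1. Dialyse another aliquot into N-methyl-D-glucamine chloride with 0.9 mM sodium, matching pH and ionic strength. This cation is not transported, so it provides the essential baseline. Attribute the excess in KCl to potassium.
2. Mix the two buffers to titrate potassium at constant sodium. Other groups report mixed results, so check that your signal actually follows potassium.
3. Compare both cations in the pipette under whole-cell voltage clamp. Transport should give more stationary current and a faster light-off decay.
4. Vary pipette pH from 6 to 9 at low sodium, with a known proton pump as a control. Constant current argues against protons, although very high affinity transport would escape this test.

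Do not take a flat 610 nm trace as proof of proton pumping. O amplitude can change with pH while transport stays much the same.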